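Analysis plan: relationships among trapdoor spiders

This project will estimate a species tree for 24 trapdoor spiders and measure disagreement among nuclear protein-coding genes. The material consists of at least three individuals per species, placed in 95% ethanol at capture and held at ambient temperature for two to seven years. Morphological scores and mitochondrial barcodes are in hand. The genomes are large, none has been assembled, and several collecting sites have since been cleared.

Such collections usually go to DNA capture on the assumption that their RNA is lost, which needlessly limits analysis to baited loci. We will attempt transcriptomes first, because ethanol-stored spiders can retain RNA fragments that assemble well. After reserving vouchers, we will extract powdered whole bodies in TRIzol scaled to body size, sequence amplified cDNA from the best extracts, and identify orthologs in the assemblies. We anticipate a few thousand shared single-copy genes and close to 90% BUSCO recovery. Because failure rates are unknown, a pilot will include the oldest material. Only repeatedly unsuccessful species will move to DNA.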